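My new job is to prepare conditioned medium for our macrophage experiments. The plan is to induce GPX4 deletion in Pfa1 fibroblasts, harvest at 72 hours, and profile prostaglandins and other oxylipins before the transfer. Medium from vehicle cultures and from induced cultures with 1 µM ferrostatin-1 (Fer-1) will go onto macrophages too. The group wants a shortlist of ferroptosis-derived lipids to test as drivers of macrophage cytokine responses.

Healthy Pfa1 cells release less prostaglandin after 72 hours in 1 µM Fer-1. So if my rescued medium looks like vehicle medium, I haven't shown ferroptosis dependence. The rescue could be real, but the drug also moves the baseline, and my shortlist would inherit that ambiguity.

Vehicle medium is an incomplete reference too, because live fibroblasts deplete many oxylipins that come with the medium. Many lipids in dead cultures exceed the live-cell level without exceeding medium itself, perhaps because little is left to consume them. I could end up chasing a supposed death signal that came out of the bottle.

Here is what I need to do.

1. I'll add uninduced cells with Fer-1 at the same dose and time, plus a dish of cell-free medium in the same incubator, and assay every candidate in all five conditions.

2. I'll check that each basal prostaglandin level is high enough to quantify a fall. Counting healthy cells with and without Fer-1 will tell me whether cell number accounts for it.

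3. Where the baseline falls, I'll compare induced/vehicle with (induced plus Fer-1)/(Fer-1 alone), using an interaction test on log concentrations. I don't know how well that test performs here, but it's the first thing to try.

4. I'll corroborate by measuring the same prostaglandins in FSP1-overexpressing cells, both induced and uninduced, since FSP1 suppresses lipid peroxidation and might also lower the baseline. Agreement would point to dependence on peroxidation, without showing that death itself is required.

5. I'll check each rise against both cell-free medium and live-cell supernatant. Several prostaglandins should clear both. That shows net accumulation, though it won't separate production from removal.

For lipids with neither a Fer-1 baseline drop nor depletion by live cells, the original comparison stands. For the rest, I'll shortlist only those that exceed both references and show rescue against the appropriate baseline.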